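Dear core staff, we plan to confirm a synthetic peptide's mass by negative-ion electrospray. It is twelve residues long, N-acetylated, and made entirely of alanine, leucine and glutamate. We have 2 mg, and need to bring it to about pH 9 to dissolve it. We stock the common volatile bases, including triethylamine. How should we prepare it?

Thanks for the details. You'll be adding plenty of reagent just before identifying a molecule, and any side reaction at that stage can produce masses that get blamed on the synthesis. That takes both a reactive substance and a group for it to attack.

Triethylamine can supply the first. Even distilled material may hold acetaldehyde, which adds 26 Da to a free peptide N-terminus, and this is why some samples need the base pretreated with a primary amine. Your peptide lacks the second. Its N-terminus is capped as an amide, and none of its side chains has an amine, so it cannot form that Schiff base.

Use triethylamine straight from the bottle. Add a dilute aqueous solution until the peptide dissolves near pH 9, dilute to about 10 µM in water and acetonitrile, and send it over.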